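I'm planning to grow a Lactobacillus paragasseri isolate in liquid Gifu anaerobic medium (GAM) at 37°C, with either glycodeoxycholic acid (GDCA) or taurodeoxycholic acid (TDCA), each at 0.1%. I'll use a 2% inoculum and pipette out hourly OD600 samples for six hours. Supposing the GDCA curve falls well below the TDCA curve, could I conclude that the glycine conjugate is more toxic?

Your comparison assumes that the two additives differ only in what they do to cells. An additive can also alter the medium itself, and when one arm of an experiment stops being a proper liquid, a gap between curves may come from sampling alone.

Your GDCA arm is the vulnerable one. GDCA may really be more toxic, but these curves couldn't establish it if that culture thickened, because the error would have unknown size and direction.

GAM containing 0.1% GDCA has been reported to solidify gradually, for reasons nobody has established. TDCA shares its deoxycholate core yet stays usable at 0.1%, like glycocholic and taurocholic acids, so a well-behaved TDCA tube offers no reassurance. Bring GDCA down to 0.05%, which allows six hours of sampling, and confirm this beforehand by tilting and pipetting tubes hourly, with and without cells. For your toxicity question, run both salts at about 1 mM, which is roughly 0.05%. Express each blank-corrected OD600 as a percentage of the bile-free control, and add colony counts before claiming any killing.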